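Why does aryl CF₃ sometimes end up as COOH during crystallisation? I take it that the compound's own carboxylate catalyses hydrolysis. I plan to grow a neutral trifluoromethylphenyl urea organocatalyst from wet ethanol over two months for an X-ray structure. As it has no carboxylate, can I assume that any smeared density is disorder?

The conversion does occur in one urea carboxylate salt over weeks in aqueous ethanol. Hydrolysis is the favoured interpretation, but the carboxylate's role is conjecture, and residual hydroxide might be responsible instead. The corresponding tert-butyl ester crystallises intact, which is encouraging without guaranteeing your catalyst's survival.

Compare liquor, washed crystal and starting solid by high-resolution negative electrospray, seeking a new ion 23.998 Da below the parent. Check stored catalyst solutions too. If the crystal contains that species, try planar carboxyl, and if it retains CF₃, proceed with disorder.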